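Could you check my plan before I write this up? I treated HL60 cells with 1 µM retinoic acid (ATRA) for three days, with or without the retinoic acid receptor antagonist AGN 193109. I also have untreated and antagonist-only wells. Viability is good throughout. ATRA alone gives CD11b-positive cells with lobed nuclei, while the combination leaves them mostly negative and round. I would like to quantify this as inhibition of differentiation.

Your flow data and slides are suitable for that conclusion. They become unreliable with a prenylation inhibitor such as L-778,123, which keeps nuclei round and surface CD11b low even as granulocytic genes switch on. The staining defect probably reflects impaired vesicle trafficking, and such cases need mRNA measurements and a washout.

Your compound, however, competes with ATRA at the receptor that starts differentiation. That mechanism gives no reason to suspect that CD11b is being made but stranded inside the cell, so proceed with the standard analysis.

1. Gate on live single cells, and set the CD11b boundary with your negative staining control.
2. Report the percentage positive and median fluorescence for all four conditions.
3. Score nuclear shape on coded slides, so that the scorer does not know the treatment.
4. Compare the combination with ATRA alone across independent experiments, keeping the solvent concentration matched.

If the reduction is reproducible and the cells remain healthy, report that the antagonist inhibits ATRA-induced differentiation.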